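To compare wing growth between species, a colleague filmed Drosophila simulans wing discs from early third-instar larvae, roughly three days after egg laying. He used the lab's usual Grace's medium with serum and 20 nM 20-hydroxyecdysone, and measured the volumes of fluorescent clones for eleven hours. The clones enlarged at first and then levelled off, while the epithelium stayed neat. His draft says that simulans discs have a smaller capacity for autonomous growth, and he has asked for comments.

The conclusion is premature, because the medium could produce the same curve. It was developed mainly for older melanogaster discs, and young explants can slow down in it without visible damage. One candidate is extracellular adenosine, which can inhibit fly cell proliferation and which larvae remove with secreted enzymes.

Repeat the recording with sibling discs given either vehicle or adenosine deaminase (ADA) from dissection onward. Start at 8.3 ng/ml, made by adding 41.5 µl of a fresh 10 µg/ml dilution to 50 ml of medium. Plot ln(V₂/V₁)/(t₂ − t₁) from hourly clone volumes, count late mitoses, and include unimaged discs to reveal light damage. Treat both species alike.

If ADA prolongs growth, the plateau depended on the medium and cannot be called a species limit. If it does not, turn to oxygen, compression and insulin signalling. Methoprene reportedly gave no benefit in young discs, so leave it out.

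Support for ADA is qualitative, and its use in simulans is an extrapolation. Record the enzyme's specific activity and be ready to titrate.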